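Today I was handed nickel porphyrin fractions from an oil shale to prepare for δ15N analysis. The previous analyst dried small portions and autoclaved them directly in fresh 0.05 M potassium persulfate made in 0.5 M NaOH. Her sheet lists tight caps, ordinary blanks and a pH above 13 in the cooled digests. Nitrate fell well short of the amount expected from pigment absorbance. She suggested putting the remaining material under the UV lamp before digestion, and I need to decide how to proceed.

When porphyrin digests come up short, I first ask whether there was enough base. Breaking down 0.05 M persulfate takes about 0.1 M hydroxide, so a weak recipe can lose its reserve, and the pigment may get blamed unfairly. Here she started with 0.5 M NaOH and the digests finished strongly alkaline. They did not run out of base, and I have no reason to reformulate the reagent.

Her suggestion is the sensible next step. These are natural nickel complexes, for which complete conversion by persulfate alone has not been established, and irradiation is the normal precaution.

I will expose the fractions to UV for six hours in dichloromethane, keeping the volume small because solvent contributes nitrogen. After drying them completely in combusted vials, I will add 1 mL of the same reagent and autoclave for 55 minutes at 120°C. Blanks and a standard of known δ15N will follow the whole procedure. I will then divide blank-corrected nitrate by four times the moles of pigment, and send the digests for isotope analysis once recovery is close to complete.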